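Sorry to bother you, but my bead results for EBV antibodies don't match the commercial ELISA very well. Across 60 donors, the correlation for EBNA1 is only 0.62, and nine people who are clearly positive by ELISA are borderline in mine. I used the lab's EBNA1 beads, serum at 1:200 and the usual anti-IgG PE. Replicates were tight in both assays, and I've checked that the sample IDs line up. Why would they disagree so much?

Most likely the two assays present different versions of EBNA1. Kits variously use a peptide, a C-terminal fragment or full-length protein, with or without the glycine-alanine repeat, and donors differ in which parts they recognize. That would give reproducible disagreement in particular people, so start by comparing the kit insert with your bead preparation record.

These are the causes I'd consider, in order:

1. The antigens differ, or coupling hides epitopes. Coat an ELISA plate with your bead antigen at 1 to 2 µg/mL. If the nine remain weak, try a construct closer to the kit's. If they become clearly positive, your protein is suitable and the problem lies with the beads or assay conditions.

2. Strong sera are reading falsely low. EBNA1 titres can be high enough for a prozone at 1:200, through complement interference or inadequate washing before detection. A signal that rises on dilution gives this away, and the fix is a higher working dilution.

3. The beads are old or poorly coupled. Compare a known positive with its historical MFI, or test a fresh coupling at around 5 µg per million beads. If fresh beads also miss sera that recognize the coated protein, try attaching it through a tag.

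4. The assays have different ranges. ELISA absorbance often plateaus while MFI keeps rising, so inspect the scatterplot and use Spearman correlation and positive/negative agreement. Also check that your borderline zone was set with EBV-negative sera under these conditions.

I'd do the dilution test first, since it takes one plate. Run the nine, four concordant positives and four negatives at 1:200, 1:800, 1:3,200 and 1:12,800. Add VCA p18 beads if you have them, because VCA IgG positivity supports real past infection in those donors.

If the disagreement survives these checks, use an EBV immunoblot or a second manufacturer's assay to settle it before moving your cutoff. The ELISA could be the one that's wrong, particularly in anyone who is VCA negative.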